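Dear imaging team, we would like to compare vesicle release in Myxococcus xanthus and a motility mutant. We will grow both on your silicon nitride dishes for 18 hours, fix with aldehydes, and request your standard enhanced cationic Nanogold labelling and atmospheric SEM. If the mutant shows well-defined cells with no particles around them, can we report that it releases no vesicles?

Dear colleague, that claim would rest on a negative from a routine established for bigger structures. A procedure that comfortably reveals one target can leave a more demanding one below detection. In protein tagging, for instance, a biotin pulse that works in cell lines can give a blank in primary T cells, possibly because their own enzymes compete for the biotin.

Sharp outlines would show only that our label works on cells. You could be calling a mutant defective when it sheds normally. We also see only material retained within 2–3 µm of the window, so total release needs a supernatant measurement.

In Flavobacterium johnsoniae, Nanogold by itself leaves vesicles hard to discern, probably because they bind too little metal, and counting requires a membrane counterstain. For your species this is a suspicion, which purified vesicles prepared with and without counterstain should settle. Please request that pilot, and allow two days for both strains to receive the gold followed by 2% osmium tetroxide with ferricyanide, 1% thiocarbohydrazide, 2% osmium, overnight 2% uranyl acetate and 0.4% lead citrate. Interpret an empty mutant field only once the counterstained control vesicles are plainly visible.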